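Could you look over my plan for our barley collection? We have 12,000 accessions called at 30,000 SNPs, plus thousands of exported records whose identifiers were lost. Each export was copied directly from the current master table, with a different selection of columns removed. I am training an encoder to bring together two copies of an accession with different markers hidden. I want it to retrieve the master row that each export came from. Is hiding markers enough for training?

Yes, keep your plan. Masking alone falls short when an encoder must place unfamiliar individuals by ancestry, possibly because it learns individual fingerprints. That job calls for random allele flipping. Your exports are exact partial copies of known rows, so a fingerprint is just what you need, and masking reproduces the only difference that occurs.

Train with the amounts and patterns of missingness found in the exports. Test retrieval on fresh partial copies of known rows. Then confirm each proposed match by comparing the shared calls directly, reporting ties wherever accessions are indistinguishable.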